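A microbiologist would assume that a bacterium resistant to triclosan will grow on triclosan agar. Yet I read that half an hour in phosphate-buffered saline can leave Pseudomonas aeruginosa forming far fewer colonies on rich agar containing it, although the cells remain alive. Nobody knows why. My general note is that an innocent holding step can decide how living material performs afterwards.

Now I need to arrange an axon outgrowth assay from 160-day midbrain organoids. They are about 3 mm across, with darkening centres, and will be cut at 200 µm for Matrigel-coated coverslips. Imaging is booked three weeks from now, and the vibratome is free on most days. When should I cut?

The spare weeks invite me to prepare early and store the slices, and storage could leave its mark. The suspension dish would be my saline, and attachment my colony count. Mature cortical slices can stop sticking to coated glass after a few days afloat, possibly through healing of the cut face. If midbrain slices do likewise, I would lose healthy tissue and blame the Matrigel. The microbiologist can switch agar, but I know of no coating that rescues held slices.

So the organoids stay whole until about five days before imaging. I'll cut that morning, allow 1–3 hours in the incubator, and plate. The dark centres won't hurry me, as dead cores tend to fall away and leave viable rings. Before ever allowing a delay, I'll compare fresh and held slices from one batch at the two-day medium change.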